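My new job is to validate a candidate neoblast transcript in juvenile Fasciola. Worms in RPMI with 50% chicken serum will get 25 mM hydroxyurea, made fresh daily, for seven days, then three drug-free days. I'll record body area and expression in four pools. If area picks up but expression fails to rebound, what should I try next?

Drug decay would be the usual worry, but daily replacement deals with it.

I'm less comfortable assuming that cells emerge unharmed from so much treatment. When they don't, lost function masquerades as regulation. Yeast given pheromone with sorbitol often die, for unknown reasons, and their silent reporters make two responses look incompatible. Disabled neoblasts would likewise make a real marker look unrelated to proliferation, and I'd drop it.

In fact, this regimen leaves EdU-positive nuclei scarce three days after washout, even though the worms grow. Whether the cells die is unproven, but I should expect a neoblast transcript to stay low. I'll compare EdU, nanos and argonaute with age-matched controls on days seven and ten, keeping the candidate if it follows them. Before insisting on rebound, I'll pilot gentler doses and longer washouts, and confirm that labelling returns.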